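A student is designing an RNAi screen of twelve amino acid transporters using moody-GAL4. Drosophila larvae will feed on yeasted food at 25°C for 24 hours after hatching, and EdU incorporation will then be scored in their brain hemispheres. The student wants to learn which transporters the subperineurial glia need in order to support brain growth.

**1. Would a hit establish a requirement in subperineurial glia?**

No. Besides most subperineurial glia, this driver labels close to half of the neuropil glia here, about 15 extra cells among roughly 100 glia per hemisphere. Knockdown in both is the likeliest reading, although the extra cells might merely retain embryonic reporter or make too little GAL4 to matter.

**2. What should the student measure before interpreting hits?**

The student should cross the driver to UAS-histone-RFP under the screen's conditions, stain for Repo, and classify all glial nuclei in about ten hemispheres by location and morphology, with RFP hidden. Coverage is the labeled cells of a subtype divided by all cells of that subtype. Specificity is labeled subperineurial cells divided by all labeled cells.

**3. How should a hit be reported if both subtypes are well labeled?**

A subperineurial claim would gain support if the defect persisted with a verified driver that spares neuropil glia. Until then, report the transporter as required in moody-GAL4-expressing cells, and name both populations.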